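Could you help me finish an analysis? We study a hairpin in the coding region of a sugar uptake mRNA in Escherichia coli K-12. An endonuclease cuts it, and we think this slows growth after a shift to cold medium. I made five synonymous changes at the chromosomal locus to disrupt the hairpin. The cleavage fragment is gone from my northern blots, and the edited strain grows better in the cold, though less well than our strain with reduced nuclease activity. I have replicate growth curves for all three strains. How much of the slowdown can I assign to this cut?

Data like these arise when a nuclease acts on several RNAs and you protect just one of them. The edited strain shows the cost of that one cut, while the nuclease mutant shows the effect of sparing many targets, so a gap between them is expected.

There is a setting in which such a gap misleads. In a eukaryotic nucleus, synonymous changes can create a splice acceptor that pairs with an upstream donor and sends the transcript into decay. Rescue then understates the role of cleavage despite a clean blot, and you would need an in-frame deletion and a donor mutant to sort it out. Your gene is in E. coli, which has no spliceosome. That route cannot operate, so use the substitution strain directly.

1. Confirm the edit by sequencing, and check on the blot that full-length RNA accumulates as the fragment disappears.

2. Check that the protein is still made and that the strain grows normally at the usual temperature, since codon changes can affect translation.

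3. Fit the logarithm of optical density against time over the exponential phase after the shift. Obtain one growth rate for each independent culture.

4. Subtract the mean wild-type rate in the cold from the mean edited rate in the cold. This is the growth cost of the cut, and you should give it with a confidence interval.

5. To express it as a share of the nuclease-dependent slowdown, divide it by the difference between the nuclease mutant and wild type in the cold. Carry the uncertainty through by resampling cultures, and note that the denominator reflects only a partial loss of the enzyme.

Report the result for the temperature and time window you measured. You can take the partial rescue at face value, with other targets of the nuclease as a likely explanation for the rest.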